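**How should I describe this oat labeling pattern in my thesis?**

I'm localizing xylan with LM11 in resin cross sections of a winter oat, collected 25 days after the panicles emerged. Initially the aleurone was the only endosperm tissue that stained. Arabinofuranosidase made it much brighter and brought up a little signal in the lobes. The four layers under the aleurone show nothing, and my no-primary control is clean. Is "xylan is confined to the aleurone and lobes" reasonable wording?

Hold that sentence until you have tried NaOH. A brighter aleurone shows that your enzyme worked there, but says little about access elsewhere. Expect those four layers to stain strongly after alkali. Acetylation is the likely barrier, though that is unproven because alkali also breaks ferulate esters and loosens walls.

1. Soak fresh sections in 2 M urea for 30 minutes and wash thoroughly with PBS.
2. Try 0.1 M NaOH at room temperature for 30–60 minutes. Vary strength and duration, and keep the lightest treatment beyond which staining stops improving. Sections must stay whole and attached.
3. Run neighboring sections with arabinofuranosidase or buffer instead.
4. Wash until neutral, typically with three five-minute PBS changes, and block in 1% BSA for 30 minutes.
5. Give LM11 an hour or more on the bench and a night at 4 °C, then detect as before.

Compare the subaleurone across slides without touching the exposure. Check that the new signal disappears with xylanase and, separately, with antibody preabsorbed with wheat arabinoxylan. Then write your description from the NaOH slides.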